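To photograph the herpes protein gB before it changes shape, microscopists try to immobilize it with prolines, which kink a helix that must end up straight. They get an opened intermediate instead, probably because the original shape needs a straight helix as well.

RNA biologists meet something similar when they reverse base pairs to eliminate one of a genetic switch's two folds. The surviving fold, a stop signal, remains fully paired, yet can cease working for reasons still unexplained. Each edit harms what it was supposed to spare, which brings me to your proposal.

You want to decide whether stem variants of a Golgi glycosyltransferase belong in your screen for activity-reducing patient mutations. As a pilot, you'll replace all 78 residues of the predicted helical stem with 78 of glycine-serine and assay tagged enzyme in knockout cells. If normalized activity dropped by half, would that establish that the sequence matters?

Your lone construct is also presumed selective. When an edit has side effects, its whole cost is nevertheless booked to the intended target. What you mean to spare, like the original shape or the stop signal, is distance from the membrane. But uncoiling a helix more than doubles its possible reach, so you could overrate the sequence and screen many harmless variants.

That drop would establish little, because the same number of residues isn't the same length. A tether can be excessive as well as insufficient, and one about half as long may keep all the activity. Support comes from a single enzyme, so try 4, 42 and 78 residues beside wild type. Rest your conclusion on the best of the three, and if it still falls short, explore lengths on either side of it.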